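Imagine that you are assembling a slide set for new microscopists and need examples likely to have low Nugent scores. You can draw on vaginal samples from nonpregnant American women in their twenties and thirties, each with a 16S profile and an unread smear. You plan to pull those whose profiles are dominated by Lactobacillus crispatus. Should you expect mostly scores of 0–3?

We usually treat Lactobacillus abundance and a low score as going together, and that habit fails when Enterococcus or Staphylococcus dominates. Those communities often score 0–3 despite having few Lactobacillus reads, so a low score cannot establish Lactobacillus dominance.

But look at what you are selecting on. You start from the profile, and you already know that L. crispatus dominates it. Such communities typically score low in women like these, and the troublesome profiles never enter your selection. So pull those slides, and expect mostly 0–3.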